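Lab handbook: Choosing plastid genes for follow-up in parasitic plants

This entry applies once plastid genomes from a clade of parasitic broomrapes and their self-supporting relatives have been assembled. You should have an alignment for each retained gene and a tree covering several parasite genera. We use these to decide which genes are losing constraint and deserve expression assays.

1. Divide the parasites into major, well-supported subclades first, so that results cannot influence the grouping. Avoid tiny groups, which lack power.
2. Never discard a gene because an all-parasite RELAX run gives K > 1. One subclade can cause significant intensification while another is relaxed.
3. Run each subclade against the same nonparasitic reference, leaving other parasites unlabelled so that they cannot alter the baseline.
4. Correct for multiple tests and compare directions. Where they conflict, shortlist the gene by subclade, because one overall K would misdescribe some of the plants.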